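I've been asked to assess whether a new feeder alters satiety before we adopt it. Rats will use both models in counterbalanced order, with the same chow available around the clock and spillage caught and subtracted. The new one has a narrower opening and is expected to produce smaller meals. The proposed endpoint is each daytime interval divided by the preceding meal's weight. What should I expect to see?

The obvious worry is that crumbs will count as intake, but subtracting spillage takes care of that.

What bothers me is the division, which declares that a response is proportional to an input while the input differs between conditions. If proportionality fails, the mismatch has nowhere to go except into the comparison. Gene-knockdown screens show the pattern: dividing changes in strain abundance by generations grown can create false hits between long and short screens. The reason for their curvature is uncertain, so they can't tell me my direction.

For rats, I can work it out. They often resume eating with food still inside, and they have some baseline wait. My ratio would award both to the last meal, flattering small meals most. So the new feeder will probably seem to increase satiety, and we might reject perfectly good equipment.

I'll regress interval on fullness at the preceding meal's end. Beginning at zero after a long pause, I'll calculate each remainder as max(0, √(previous fullness) − k × gap/2)² and add the grams eaten. I'll choose k from held-out intervals on the old feeder and use it for both. With intercepts free and rat as a random effect, I'll compare slopes and waits at matched fullness, then repeat at 0.5k and 1.5k.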